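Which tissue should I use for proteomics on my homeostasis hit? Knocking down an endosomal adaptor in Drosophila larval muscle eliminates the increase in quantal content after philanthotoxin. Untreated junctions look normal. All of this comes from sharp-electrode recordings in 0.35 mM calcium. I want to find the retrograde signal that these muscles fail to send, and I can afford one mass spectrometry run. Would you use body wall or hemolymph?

Hold off on either, because the muscles may be sending the signal perfectly well. At 0.35 mM, potentiation can be triggered but not expressed. Muscle specificity and a healthy baseline don't exclude this, so you could spend your budget hunting for something that was never missing.

The deciding experiment is a repeat at physiological calcium, about 1.5 mM, with the same magnesium. Run knockdown and control, each with and without toxin, in two-electrode voltage clamp so that nonlinear summation can't hide a deficit. Work out quantal content as mean evoked amplitude over mean miniature amplitude, and ask whether toxin raises it within each genotype.

If the knockdown now compensates, apply toxin at 0.3 mM, swap to 1.5 mM and record at once, leaving minimal time for fresh induction. Full compensation suggests that the signal went out. Recovery at high but not low recording calcium in a GluRIIA background would reinforce that, and your project should turn to why expression depends on calcium.

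If the block persists, a missing signal remains possible, though still unproven.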